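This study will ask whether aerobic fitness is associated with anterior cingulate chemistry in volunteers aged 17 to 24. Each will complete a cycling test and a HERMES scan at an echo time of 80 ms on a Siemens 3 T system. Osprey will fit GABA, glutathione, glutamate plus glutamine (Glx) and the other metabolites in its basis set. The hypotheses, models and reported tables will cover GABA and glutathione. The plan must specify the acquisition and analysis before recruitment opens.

We will take GABA and glutathione from their respective HERMES difference spectra and analyse them in the usual way. These are the two metabolites that the sequence targets, and they are our only outcomes.

We considered whether the session also needs short-echo-time PRESS. That addition is the default when a conclusion depends on Glx. In the cingulate of adolescents and young adults on this type of setup, Glx from the HERMES sum or GABA difference spectrum does not reliably rank people as PRESS does, and rescaling cannot alter the ranking. Results differ between labs, so a study wishing to substitute HERMES Glx should check its rank correlation with PRESS in its own same-voxel paired scans.

Here, Glx is fitted but enters no hypothesis, model or table. The disagreement about Glx says nothing about the validity of HERMES GABA or glutathione, so an extra scan for Glx would lengthen the visit without serving either question.

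The work will proceed in five steps.

1. We will place the voxel using the same anatomical landmarks in every volunteer, and acquire HERMES with a water reference and a structural image.
2. We will process and fit the spectra in Osprey, leaving Glx in the fitting model so that its signal is accounted for.
3. We will apply the laboratory's standard quality criteria without knowledge of fitness scores, and record every exclusion.
4. We will quantify GABA and glutathione with the same referencing and tissue correction procedures for all volunteers.
5. We will regress each metabolite on fitness, adjusting for age and sex, and report both estimates with confidence intervals, allowing for the two tests.

No conclusion will rest on Glx, so recruitment will open with HERMES as the sole metabolite acquisition.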